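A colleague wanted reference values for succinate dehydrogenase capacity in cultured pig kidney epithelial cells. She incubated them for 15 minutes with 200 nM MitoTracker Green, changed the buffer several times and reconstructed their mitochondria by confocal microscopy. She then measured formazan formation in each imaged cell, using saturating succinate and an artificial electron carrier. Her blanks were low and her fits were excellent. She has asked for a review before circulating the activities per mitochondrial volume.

Rates recorded after MitoTracker Green loading can fall below the cells' native succinate dehydrogenase capacity. Buffer changes and an artificial carrier do not remove the risk, and a partly inhibited enzyme can still give excellent fits. Binding to mitochondrial thiols might explain the effect, although that is unproven. Her figures should therefore not yet serve as reference values.

She should first assay sister cultures without any label. This supplies the native rate and shows how far staining shifts it. The effect is documented only narrowly, so its size in kidney cells cannot be assumed or corrected from elsewhere.

To retain cell-by-cell pairing, she should transduce new cultures with matrix-targeted GFP for 24 hours and choose evenly labelled cells that do not overlap. Their activity after imaging should match unlabelled controls, which she can check with 20–30 cells per group. She can then divide each blank-corrected formazan rate by that cell's mitochondrial volume fraction.

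Her table should name the label and contain only GFP-based ratios, since GFP produces larger volume estimates than MitoTracker and so changes the denominator.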